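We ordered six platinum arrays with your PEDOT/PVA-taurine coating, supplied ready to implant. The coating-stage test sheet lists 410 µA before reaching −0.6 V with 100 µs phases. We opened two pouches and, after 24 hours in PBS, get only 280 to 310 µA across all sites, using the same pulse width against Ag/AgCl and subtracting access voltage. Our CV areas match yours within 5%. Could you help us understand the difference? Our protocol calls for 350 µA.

The likeliest explanation is that our 410 µA figure was measured before drying and ethylene oxide sterilisation. That processing tends to lower this coating's charge injection limit even when CV area looks unchanged, though the mechanism is uncertain. Your matching CV areas argue against lost coating, but a slow CV cannot show what a site delivers in 100 µs. Use your 280 to 310 µA as the pre-implant baseline, working from the lowest site, and expect the unopened arrays to be similar.

Test conditions could also contribute, since a lower resting potential, cooler PBS or a smaller access voltage subtraction all reduce the apparent limit. On one opened array, match the sheet's conditions, record the potential before the pulse, and read polarisation about 10 µs into an interphase gap. If the difference remains, soak for another 48 hours at 37 °C, run 20 CV cycles from −0.6 to +0.8 V at 100 mV/s, and retest once the potential settles. Lasting recovery would point to incomplete rehydration or conditioning, but don't plan on it.

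Please don't use 350 µA at 100 µs. If your protocol allows, 175 µA at 200 µs delivers the same 35 nC with less polarisation, but recheck both the transient and the response threshold, including after implantation. Limits are usually lower in tissue, so a fixed 350 µA may require larger sites or a revised coating.

Keep the other four pouches sealed and send us your traces and lot number, so we can measure arrays before and after the same processing to confirm the loss, and discuss replacement.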